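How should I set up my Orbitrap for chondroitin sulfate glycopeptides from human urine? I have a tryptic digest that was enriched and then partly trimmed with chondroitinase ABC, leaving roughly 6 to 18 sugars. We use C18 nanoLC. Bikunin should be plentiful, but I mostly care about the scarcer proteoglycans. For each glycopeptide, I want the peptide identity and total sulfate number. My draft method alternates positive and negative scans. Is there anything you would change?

Drop the negative scans. People add them expecting positive mode to undercount sulfate badly, but the extensive loss happens during HCD. With gentle nanospray, loss before MS1 appears limited. One positive run can therefore give you the peptide from fragments and the sulfate total from the precursor. Switching spends time your scarce species need on a polarity that sequences peptides poorly.

1. Begin with 0.2% formic acid and about 1.8 kV. Record MS1 over m/z 600–2000 at 120,000 resolution.

2. Select charges 2+ to 7+ in a three-second cycle. Acquire HCD at 30% and 40% energy and 30,000 resolution, starting at m/z 100.

3. Search semitryptic peptides with serine additions of 993.2809 + 379.1115k + 79.9568s. Here k counts disaccharides beyond the unsaturated hexasaccharide, and s runs from zero to k + 3. Make the whole glycan a neutral loss, with tolerances of 5 ppm for precursors and 20 ppm for fragments. Follow disaccharide and sulfate increments manually to find longer chains.

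4. Accept matches with at least three b/y ions, the bare peptide or a linker ladder, and m/z 362.11. An additional 380.12 supports eight or more sugars.

5. Remove adducts and other modifications from the neutral monoisotopic precursor mass M. Calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568, and keep the integer solution fitting within 10 ppm. Do not lower it because the fragments lack sulfate.

6. Check for phosphate. A fragment 212.0086 Da above the peptide indicates phosphoxylose, while sulfated xylose adds 211.9991 Da.

7. Overlay precursor traces 79.9568 Da apart. Separate peaks support real glycoforms, whereas exact tracking suggests source fragments. Your bikunin should show roughly one sulfate per GalNAc near the linker. If loss appears substantial, soften the source and regard existing counts as minimums.

Do make that last check, since the evidence comes from one setup without a direct polarity comparison. Locating the sulfates would probably still need negative-mode fragmentation.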